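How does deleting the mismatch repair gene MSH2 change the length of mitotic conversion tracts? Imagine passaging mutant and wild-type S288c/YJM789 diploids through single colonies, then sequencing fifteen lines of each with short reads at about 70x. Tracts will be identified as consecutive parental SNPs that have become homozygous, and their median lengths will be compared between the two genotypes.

Each marker's genotype is inferred from the reads covering it, and a tract is assembled from neighbouring inferences. A two-SNP tract therefore depends entirely on two calls. If occasional diploid miscalls are what makes tracts unreliable, they would mimic two converted markers far more readily than ten.

The actual boundary is empirical. Below ten SNPs, and especially at two or three, calls sometimes depart from those of the line's spores despite deep, well-mapped reads. At ten or more, tracts are reproducible. Since every tract has equal weight in a median, doubtful small ones can move it.

One reasonable rule follows: retain tracts with n ≥ 10 SNPs, whatever their physical span. This also removes real short conversions, so the medians must be reported with that condition.

Recalculate at n ≥ 2. If the genotype comparison changes, Sanger sequence about ten short tracts and a few long ones in the lines and their ancestors. Include those confirmed, and validate more before lowering the minimum. Compare mutant and wild type at n ≥ 10, listing the remaining short tracts as candidates.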